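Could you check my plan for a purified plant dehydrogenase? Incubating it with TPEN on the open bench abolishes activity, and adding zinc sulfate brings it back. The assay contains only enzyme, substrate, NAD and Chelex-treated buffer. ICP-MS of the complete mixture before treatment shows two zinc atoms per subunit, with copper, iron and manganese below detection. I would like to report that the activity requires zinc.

Go ahead with that conclusion. Zinc rescue is ambiguous when copper is present, as in cells, because TPEN in air traps Cu(I) as Cu(II) and zinc blocks that capture too. Your elemental analysis shows that this mixture has no copper to remove, so a copper-selective chelator would add nothing.

Run vehicle, TPEN and zinc-preloaded TPEN in replicate. Then remove the chelator from the inactivated enzyme by desalting and titrate zinc back, keeping the excess small because it can inhibit. Report the recovered activity alongside the metal analysis.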